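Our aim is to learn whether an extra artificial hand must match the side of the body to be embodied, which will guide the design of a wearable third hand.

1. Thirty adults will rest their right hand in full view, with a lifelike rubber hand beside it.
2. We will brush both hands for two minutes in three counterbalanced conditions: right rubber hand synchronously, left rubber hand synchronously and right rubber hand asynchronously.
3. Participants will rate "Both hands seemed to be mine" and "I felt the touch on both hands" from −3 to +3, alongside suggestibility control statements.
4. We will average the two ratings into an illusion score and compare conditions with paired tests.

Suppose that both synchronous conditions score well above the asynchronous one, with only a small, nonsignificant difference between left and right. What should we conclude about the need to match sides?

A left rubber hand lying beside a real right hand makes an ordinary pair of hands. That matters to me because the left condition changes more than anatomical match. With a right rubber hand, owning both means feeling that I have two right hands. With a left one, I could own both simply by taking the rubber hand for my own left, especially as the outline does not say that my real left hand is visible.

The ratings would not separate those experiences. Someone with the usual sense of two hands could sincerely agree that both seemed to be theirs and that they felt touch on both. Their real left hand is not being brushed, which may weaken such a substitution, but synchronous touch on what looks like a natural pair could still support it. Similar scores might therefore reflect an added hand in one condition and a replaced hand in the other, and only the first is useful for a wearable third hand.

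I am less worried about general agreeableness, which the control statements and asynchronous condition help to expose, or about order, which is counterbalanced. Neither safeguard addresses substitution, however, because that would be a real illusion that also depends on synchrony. Keeping the real left hand in view would make substitution unlikely, but there is a more basic question. Does the similar average mean that ownership was similar at all? Only one statement asks about ownership. The other asks where touch was felt, and matched brushing might draw sensation onto a hand whose anatomy stops it from feeling like mine.

If ownership fell by a point with the left hand while touch stayed high, the average would fall by only half a point, which thirty people could easily miss. Touch alone could also lift both synchronous conditions above the asynchronous one. The whole pattern could therefore appear even if side matters, and more participants or an equivalence test on the average would still leave the two experiences mixed.

I would draw no conclusion about matching sides from this score. I would compare left and right on the ownership item alone with a paired test and confidence interval, reporting touch separately. Lower ownership for the left hand would favor matching sides, however strongly people felt touch on both.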